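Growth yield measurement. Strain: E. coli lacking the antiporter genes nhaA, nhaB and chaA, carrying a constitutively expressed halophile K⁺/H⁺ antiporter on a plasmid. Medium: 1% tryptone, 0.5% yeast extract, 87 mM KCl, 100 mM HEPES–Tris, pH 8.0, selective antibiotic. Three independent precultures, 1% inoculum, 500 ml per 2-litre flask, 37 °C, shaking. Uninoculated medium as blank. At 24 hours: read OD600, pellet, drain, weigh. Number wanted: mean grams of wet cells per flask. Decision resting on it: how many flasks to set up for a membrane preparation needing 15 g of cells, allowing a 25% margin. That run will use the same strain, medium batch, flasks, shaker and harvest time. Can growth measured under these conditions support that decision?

I need the test flasks to predict the wet mass from the production flasks. That requires matching conditions, a measurement of the quantity I actually need, and variation small enough for the margin. Strain, medium batch, flasks, shaker and harvest time all match, and three independent precultures will give a rough view of the scatter.

The least established point is how well this strain grows. Losing nhaA, nhaB and chaA makes it sensitive to sodium and compromises alkaline pH regulation, and calling the plasmid product a K⁺/H⁺ antiporter doesn't guarantee rescue at pH 8.0. Tryptone and yeast extract also bring some sodium despite the use of KCl. But any resulting growth penalty will appear in the pellet weight and apply equally to the production run. I'm not attributing growth to the antiporter, so an empty-vector control wouldn't change the flask count.

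Oxygen may be limiting with 500 ml in a 2-litre flask, the pH may drift, and constitutive expression may burden the cells. Again, I'm measuring at the real scale and harvest time, so those effects are included. Erratic plasmid loss or suppressor growth would tend to show as disagreement among the independent cultures.

Does the readout match the requirement? OD600 can shift with cell shape, but I'm weighing directly and need no conversion. A drained pellet includes trapped liquid, but so will the 15 g of wet cells. Even a yield of only 1 g per flask is easy to weigh, with an error of a few tens of milligrams sitting well inside the margin.

This measurement can support the decision, so I'll run it as planned, divide 18.75 g by the mean wet mass per flask, and round up.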